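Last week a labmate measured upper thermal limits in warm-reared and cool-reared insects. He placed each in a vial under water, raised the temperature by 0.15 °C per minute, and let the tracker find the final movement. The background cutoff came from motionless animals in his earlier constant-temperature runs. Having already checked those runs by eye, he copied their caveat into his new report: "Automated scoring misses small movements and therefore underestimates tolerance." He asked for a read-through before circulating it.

The copied caveat may point the wrong way. His earlier check applies only to constant temperature. During a long ramp, bubbles, debris or flicker may exceed the old cutoff after the insect is in coma, and these probably outweigh the missed movements. A lone detection twenty minutes late would raise the limit by 20 × 0.15 = 3 °C.

For now he should write, "These unvalidated ramp endpoints are relative measures and may overestimate the thermal limit." Little evidence exists on how widely this happens, so he needs to measure his own bias.

To do so, he should send dead insects through the same ramp and use their highest 15-second activity total as the cutoff. He should subtract it from the live 15-second totals, zero the negatives, and replay any final movement that falls well after the collapse in activity. He should then hand-score animals from both rearing groups, subtract manual from automated limits, and test whether the difference departs from zero or depends on rearing. The order of the groups may hold even if both limits shift.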